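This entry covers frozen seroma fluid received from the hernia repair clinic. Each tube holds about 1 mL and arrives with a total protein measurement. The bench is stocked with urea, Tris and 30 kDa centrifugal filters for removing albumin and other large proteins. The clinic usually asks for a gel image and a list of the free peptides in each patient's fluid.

1. Combine 100 µL of fluid with 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, **including RapiGest at 0.05% final or trifluoroacetic acid at 0.1%**. Without an additive, poor recovery reduces both gel bands and mass spectrometry identifications.
2. For the first sample, prepare both additive versions and a urea-only control. The recipe has had little validation, so we check it locally.
3. Allow 30 minutes at room temperature for extraction.
4. Centrifuge through buffer-rinsed 30 kDa regenerated cellulose at 14,000 g for 30 minutes. Follow with 100 µL of buffer and pool, to collect residual peptides.
5. Silver stain 22 µL on a 10–20% Tricine gel. If an additive fills out the lane, extraction was the bottleneck.
6. Acidify 80 µL with 5 µL of 10% formic acid, desalt, and run LC-MS/MS undigested to preserve native ends. Adopt the buffer with the most unique peptides, as protein counts can mask losses.
7. Re-extract any sample with a sparse urea-only lane before reporting, because the clinic could mistake it for peptide-poor fluid.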